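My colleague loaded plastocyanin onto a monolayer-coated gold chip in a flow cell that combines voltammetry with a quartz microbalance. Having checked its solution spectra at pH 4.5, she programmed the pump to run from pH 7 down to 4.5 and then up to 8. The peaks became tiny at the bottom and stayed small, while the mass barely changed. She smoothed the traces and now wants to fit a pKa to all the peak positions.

Running one chip through an automated gradient is customary, but it assumes that each buffer leaves the film unharmed for the next. Here the peaks never came back. Steady mass suggests that the protein stayed attached, and says little about whether it still works. Acid that is tolerated in solution can irreversibly inactivate a bound protein, so she should exclude the collapsed trace and everything after it.

She should record the neutral and alkaline points on a new chip, then use a separate film for each slightly more acidic target. Each program should run pH 7, target, pH 7. The last baseline-subtracted peak area divided by the first gives recovery, to be judged against a chip receiving the same flow and valve switches at pH 7. Only clear waves from films that recover comparably belong in the fit, even if that leaves the pKa undetermined.

Distortion on the monolayer is plausible, but these data cannot prove it. An altered amide I infrared band would support it, although reorientation can shift that band too. Any replacement monolayer needs its own recovery test.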